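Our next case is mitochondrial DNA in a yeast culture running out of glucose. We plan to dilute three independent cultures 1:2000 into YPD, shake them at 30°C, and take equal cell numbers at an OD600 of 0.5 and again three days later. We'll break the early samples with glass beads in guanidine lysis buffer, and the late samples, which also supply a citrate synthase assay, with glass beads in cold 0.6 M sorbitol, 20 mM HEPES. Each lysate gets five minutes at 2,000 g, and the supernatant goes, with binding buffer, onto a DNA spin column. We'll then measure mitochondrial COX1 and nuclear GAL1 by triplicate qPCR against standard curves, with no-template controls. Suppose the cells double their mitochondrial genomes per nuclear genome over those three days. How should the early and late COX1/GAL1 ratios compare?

We should expect the late COX1/GAL1 ratio to exceed the early one by more than the true twofold, possibly by a great deal, because our two preparations recover the genomes differently.

In the early samples, guanidine denatures proteins and disrupts both nuclei and mitochondria. The beads shear the released DNA, and both genomes largely stay in the supernatant when we spin out the debris. The ratio we measure should be reasonably close to the ratio in the cells.

In the late samples, we break the cells in cold, buffered sorbitol with no detergent or denaturant, conditions that preserve organelles. Five minutes at 2,000 g then pellets nuclei and large pieces of chromatin along with unbroken cells, while many of the mitochondria stay suspended. We have in effect performed the first step of a mitochondrial isolation. Adding binding buffer afterwards releases the mitochondrial DNA, but cannot bring back the nuclear DNA that we left in the pellet.

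The beads will rupture some nuclei, so we should still detect GAL1, but its recovery will be low and variable. If, for illustration, we kept 80% of the mitochondrial DNA and 10% of the nuclear DNA, a true doubling would read as a sixteenfold rise. We could even see a convincing increase with no biological change at all. Equal cell numbers, standard curves and replicate cultures will not correct this, since the qPCR accurately measures what reaches the tube and every late sample shares the bias.

We should therefore split each late sample before breaking the cells, using sorbitol for the citrate synthase portion and the same guanidine procedure as before for the DNA portion. With both timepoints extracted alike, we can expect a late ratio about twice the early one.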